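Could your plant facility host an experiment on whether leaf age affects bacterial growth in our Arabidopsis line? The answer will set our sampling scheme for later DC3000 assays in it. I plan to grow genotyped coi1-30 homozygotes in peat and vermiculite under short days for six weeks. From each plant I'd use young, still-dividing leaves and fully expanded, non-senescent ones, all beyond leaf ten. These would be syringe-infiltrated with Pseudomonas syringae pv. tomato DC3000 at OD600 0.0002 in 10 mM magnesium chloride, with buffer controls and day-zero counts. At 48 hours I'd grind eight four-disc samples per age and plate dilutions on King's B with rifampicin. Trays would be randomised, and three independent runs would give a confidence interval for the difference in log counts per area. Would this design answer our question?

Picture the bacteria leaving the syringe, and let's see what happens before they become colonies. Young leaves have tighter air spaces and may take up less liquid per area, so the two ages could start with different doses. Your day-zero counts reveal that and let us separate delivery from multiplication. Infiltration also bypasses stomatal entry, which suits a question about growth inside the leaf.

Once inside, DC3000 makes coronatine, whose receptor is missing in coi1-30. Growth will probably be lower than in wild type, and any age effect requiring jasmonate signalling may disappear. That would be serious if we wanted to generalise to Arabidopsis, but the later assays will use this same line, so it is the right host. The inoculum, roughly a hundred thousand cells per millilitre, should give countable numbers while leaving room for growth over 48 hours. Staying beyond leaf ten largely avoids mixing juvenile and adult leaves, and short days should keep flowering from complicating the comparison.

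Meanwhile, the young leaves keep expanding, spreading their bacteria over more area. As a rough estimate, a 20 to 50 percent expansion would lower counts per area by 0.1 to 0.2 log units. We should therefore not read a small difference as stronger immunity. For choosing leaves to sample, however, that dilution is part of the effect, since later assays would experience it too. At harvest, grinding releases bacteria from both soft and mature tissue, and rifampicin suppresses most organisms from the peat. Buffer controls would reveal background colonies or infiltration damage, and little tissue collapse is expected this early at such a low dose in a relatively resistant host.

I would go ahead as planned. I am fairly confident that the design will tell you whether leaf age changes DC3000 counts per area in this line under these conditions. The risk of a misleading sampling decision looks low, and the confidence interval will show how large a difference you could be accepting by pooling ages.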